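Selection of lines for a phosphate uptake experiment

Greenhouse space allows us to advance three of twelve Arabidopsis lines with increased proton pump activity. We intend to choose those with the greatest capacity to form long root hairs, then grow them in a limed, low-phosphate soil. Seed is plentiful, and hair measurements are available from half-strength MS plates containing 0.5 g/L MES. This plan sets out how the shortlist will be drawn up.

The existing measurements could eliminate our best candidates. At 0.5 g/L MES, vigorous pumping acidifies agar enough to shorten hairs, which can invert a line's standing against wild type. Before selecting, we will regrow all lines and wild type on that medium and on 10 mM MES, both at pH 5.7, and measure at one age. We will test the line-by-buffer interaction and shortlist by advantage over wild type at 10 mM. That concentration is provisional and agar is not soil, so we will check plate pH and remeasure hairs in the greenhouse.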